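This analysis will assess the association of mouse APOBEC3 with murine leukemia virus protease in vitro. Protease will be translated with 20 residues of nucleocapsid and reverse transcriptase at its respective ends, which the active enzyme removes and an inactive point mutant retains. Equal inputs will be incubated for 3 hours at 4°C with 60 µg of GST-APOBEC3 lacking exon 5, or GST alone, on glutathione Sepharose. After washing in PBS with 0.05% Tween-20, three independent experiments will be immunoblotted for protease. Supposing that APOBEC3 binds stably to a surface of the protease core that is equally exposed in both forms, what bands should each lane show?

Both GST-APOBEC3 lanes should show a protease band at the same position as the corresponding input. Active protease will run at roughly 14 kDa, having removed its flanking residues, and the inactive mutant at roughly 18 kDa, because it retains about 40 extra residues. The GST-only lanes should show little or nothing for either form. Any incompletely processed precursor in the active input should also be recovered as a fainter upper band.

Both forms contain the same accessible binding surface, so they should be pulled down in similar proportions relative to input. Their size difference arises from self-processing during translation and does not indicate different binding. A stable complex should survive the mild PBS and Tween washes, and the GST fusion itself will not be detected by the protease antibody.

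The active enzyme could in principle cleave the bait and release itself from the beads, but this would require substantial digestion. Sixty micrograms of fusion protein is roughly a nanomole, whereas in vitro translation typically supplies picomoles of protease or less. At 4°C, the enzyme will turn over slowly, so nearly all the bait should remain intact after 3 hours.

Recovery of both forms above the GST background in all three experiments will be read as association of APOBEC3 with the protease core, requiring neither catalytic activity, the flanking sequences, nor the region encoded by exon 5.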